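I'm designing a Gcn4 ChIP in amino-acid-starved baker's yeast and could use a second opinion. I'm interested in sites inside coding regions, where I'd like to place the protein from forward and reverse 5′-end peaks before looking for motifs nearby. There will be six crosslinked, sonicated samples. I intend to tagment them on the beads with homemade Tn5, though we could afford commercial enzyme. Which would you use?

I would use neither, and ligate the adapters. You need forward ends upstream of the site on the reference and reverse ends downstream. Tagmentation of crosslinked, sonicated yeast chromatin scatters many onto the opposite sides, giving poorer resolution than ligation. The evidence comes from a few factors, principally Ume6, so for Gcn4 this is an expectation. Buying enzyme reduces the broad flanking shoulders somewhat, but they stay prominent and Tn5's sequence preference persists. Raising the dose hardly helps.

Bring all six samples to 100–500 bp, immunoprecipitate, and follow a conventional ligation protocol, which keeps the ends that sonication made. Next, graph the two strands' 5′ ends at strong Gcn4 motifs with no close neighbors. Look at 200 bp for the peaks and 2 kb for the shoulders. Finally, move each strand toward the center by half the peak separation and search for motifs near the resulting summits.

Near-base placement would call for ChIP-exo 5.0. For the analysis you describe, spend the enzyme money on a ligation kit.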